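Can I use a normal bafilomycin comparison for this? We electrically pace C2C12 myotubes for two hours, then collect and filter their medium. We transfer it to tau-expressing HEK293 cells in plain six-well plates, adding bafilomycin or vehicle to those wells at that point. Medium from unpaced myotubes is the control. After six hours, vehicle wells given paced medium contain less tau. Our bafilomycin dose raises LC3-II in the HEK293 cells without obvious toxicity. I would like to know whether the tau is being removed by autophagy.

Your bafilomycin goes in after the transfer, so neither the drug nor the cells you measure ever meet the current. Yes, use the normal comparison.

Pacing becomes a concern when cells are electrically stimulated while sitting in bafilomycin. Limited evidence suggests that this can wipe out much of the LC3-II accumulation, making an unstimulated pilot misleading. Those experiments need the block verified in stimulated dishes collected just as the current stops. Your electrodes are only involved in preparing the medium, so you have no reason to add electrically stimulated HEK293 controls.

Here is how I would run it.

1. Give recipient cells control or paced medium, each with vehicle or bafilomycin. Match the cell density, medium volume and solvent concentration.

2. Leave your established dose on for the full six hours, and collect all four groups together. Check viability in parallel wells.

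3. Blot tau and LC3-II, normalizing both to a loading control. Confirm the expected LC3-II increase in the drug wells, as in any flux assay. You can add p62 for support.

4. Calculate tau loss as control medium minus paced medium, once for vehicle and once for bafilomycin.

5. Repeat with independent batches of medium, and compare the two losses directly, taking their variation into account.

If bafilomycin shrinks or abolishes the loss, that supports lysosomal degradation. Because the drug affects other routes into the lysosome as well, ATG7 depletion would help tie the result specifically to autophagy.

If tau falls just as much while LC3-II accumulates as expected, that argues against autophagy being the main route. I would then look at tau synthesis, secretion and proteasomal turnover.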